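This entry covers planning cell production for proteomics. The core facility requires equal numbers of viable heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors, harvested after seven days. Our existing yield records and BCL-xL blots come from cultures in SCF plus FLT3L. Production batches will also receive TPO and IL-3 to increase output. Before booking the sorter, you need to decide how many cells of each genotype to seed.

1. Pilot equal sorted inputs in SCF/FLT3L, SCF/FLT3L/IL-3 and production medium. Old yields may mislead, because mutants favored in SCF/FLT3L can trail wild type under IL-3.
2. Count viable cells (viable events × beads added / bead events). High BCL-xL describes survivors and cannot predict harvests.
3. Confirm the direction in independent differentiations, because laboratories report mixed outcomes.
4. Seed the target number divided by each genotype's fold expansion in production medium, since mutants may need the larger input.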